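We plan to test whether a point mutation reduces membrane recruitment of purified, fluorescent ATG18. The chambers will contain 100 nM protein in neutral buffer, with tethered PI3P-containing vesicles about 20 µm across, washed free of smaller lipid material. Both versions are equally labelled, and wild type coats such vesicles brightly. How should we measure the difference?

Any plan to judge binding by appearance raises the question of whether bound material must do something further to be seen. If so, binding gets underestimated. In roots, ATG18 can lose its puncta yet still pellet with membranes, probably because it occupies many tiny structures. Locating that block takes fractionation and a separate ATG8 lipidation measurement.

Your chambers offer no such hiding place. The only membranes are large and fully resolved, and bound protein adds to their rim fluorescence without having to cluster. These are the standard conditions for measuring recruitment optically.

Use ordinary confocal imaging. Take equatorial sections at identical, unsaturated settings, subtract the local background, and compare mean rim intensities across independent preparations. Read a dimmer rim as reduced recruitment.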